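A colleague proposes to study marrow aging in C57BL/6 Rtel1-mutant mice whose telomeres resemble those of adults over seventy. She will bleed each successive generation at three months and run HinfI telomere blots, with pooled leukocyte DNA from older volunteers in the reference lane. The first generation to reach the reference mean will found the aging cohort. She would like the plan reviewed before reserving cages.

A telomere smear forms when an enzyme cuts up the genome and a probe lights up the surviving chromosome ends. Each fragment's size includes both its repeats and everything back to the nearest cut. In blood from these mutants, the mean can lie about 10 kb above the sequenced median repeat length, most likely because HinfI sites are scarce near some mouse telomeres.

Her stopping rule could therefore select animals with considerably shorter repeats than the volunteers. Such a false match does occur in fibroblasts, though the evidence is confined to one pair of lines and doesn't tell us the gap in human blood.

She should keep the blots for tracking large declines through the colony, and save 1–10 µg of high-molecular-weight DNA per sample for multiplexed NanoTelSeq long-read sequencing. The run should include the human pool and earlier mouse generations. After ordering reads from longest down, she should retain those exceeding the running median telomere length plus 100 nucleotides, which limits truncation bias.

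I recommend approval once sequenced median repeat length replaces the gel match as her selection rule.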